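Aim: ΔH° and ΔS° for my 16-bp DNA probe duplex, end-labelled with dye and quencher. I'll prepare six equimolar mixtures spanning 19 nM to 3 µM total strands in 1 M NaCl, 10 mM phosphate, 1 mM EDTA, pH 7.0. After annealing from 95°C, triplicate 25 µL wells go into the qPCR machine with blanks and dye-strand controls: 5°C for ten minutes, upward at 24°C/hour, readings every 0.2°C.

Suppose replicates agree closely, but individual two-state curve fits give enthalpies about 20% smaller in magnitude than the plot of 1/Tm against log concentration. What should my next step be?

Let's start with what both analyses assume. They were developed for short, unlabelled duplexes that melt in one step, followed by absorbance, which senses stacking along the whole helix. Our signal instead reports the separation of two terminal labels, and 16 bp is long enough for partly opened states to matter. Two-state enthalpies should agree within roughly 10–15%, so a reproducible 20% gap needs explaining.

Could the ramp be too fast? At 19 nM, each free strand is about 5 nM at Tm. With a rough association constant of 10⁶–10⁷ per molar per second in 1 M salt, we get relaxation times of about 7–70 seconds. At 0.4°C per minute, that means a lag of 0.05–0.5°C, and less at higher concentrations. Our series should span roughly 10°C in Tm, so we would need about 2°C of distortion. Slowing the ramp is unlikely to close the gap.

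Could the curves be broadened another way? Fraying or partial melting near the labels can change fluorescence before the strands separate, lowering the fitted enthalpy while affecting Tm much less. Misplaced baselines can do the same, and our dye-strand control does not capture the temperature dependence of the quenched duplex. Either could plausibly contribute an error of this size.

So we should treat the two-state check as failed, and neither average the estimates nor report either as established. After checking whether reasonable baseline choices remove the gap, our next experiment is a UV melt of the same labelled duplex at about 3 µM in the same buffer, alongside the unlabelled duplex. If absorbance gives a sharper transition matching the concentration-plot enthalpy, the fluorescence shape is responsible and we can use that plot's values. If the gap persists, we need calorimetry or a multistate model for ΔH° and ΔS°.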